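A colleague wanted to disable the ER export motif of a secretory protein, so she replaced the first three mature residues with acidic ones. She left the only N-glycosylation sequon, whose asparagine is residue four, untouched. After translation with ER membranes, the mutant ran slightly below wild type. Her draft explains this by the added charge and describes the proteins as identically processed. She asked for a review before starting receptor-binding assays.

The draft needs to exclude a missing glycan. Acidic residues between the cleavage site and a closely following sequon can prevent glycosylation while cleavage proceeds normally, putting the mutant 2–3 kDa below wild type. Wild type can be glycosylated even though its export receptor binds beside that site during translation.

She should change the acceptor asparagine to glutamine in wild type, in her mutant and in a cleavage-blocked construct. All five proteins belong on one long gel, with and without proteinase K, and only protected bands should be interpreted. If the mutant comigrates with both cleavable glutamine constructs, below wild type, it is cleaved but unglycosylated. Endo H should then lower wild type and leave the mutant in place.

These checks matter because the evidence is narrow, laboratories report mixed results, and some acidic mutants keep their glycan. If hers has lost it, she should confirm that the glutamine-only protein still binds and is secreted, then compare intact and mutant motifs in that background.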